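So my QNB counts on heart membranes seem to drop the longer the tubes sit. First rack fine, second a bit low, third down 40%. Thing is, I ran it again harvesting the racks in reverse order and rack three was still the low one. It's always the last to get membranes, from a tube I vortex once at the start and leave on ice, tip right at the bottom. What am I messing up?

Your membranes are most likely settling in the stock tube. With the tip at the bottom, the early racks get the concentrated material and rack three gets the thinner suspension left behind. Reversing the harvest made no difference, which points to dispensing rather than time spent incubating.

For the next run:

- Resuspend thoroughly with a few strokes in a glass homogenizer or a brief Polytron burst, since vortexing leaves clumps in heart preparations. Strain out any fibrous bits.
- Keep the stock stirring gently on ice, or invert it every six to eight tubes, and draw from mid-depth with a wide-bore tip.
- Make about 20% extra, and spread replicates across racks, with totals beside their blanks.

To confirm it, dispense once the old way and once with mixing, and assay protein in the first, middle and last aliquots. The old way should show a drop roughly matching your counts.

If protein is even but binding still falls, load rack three first. If the loss moves to whichever rack is loaded last, the membranes are deteriorating on ice, so dilute them just before use and add protease inhibitors. If it stays with rack three, check its tubes and QNB additions.

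I'd repeat any curves that spanned racks, because the drift will have biased both affinity and Bmax.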